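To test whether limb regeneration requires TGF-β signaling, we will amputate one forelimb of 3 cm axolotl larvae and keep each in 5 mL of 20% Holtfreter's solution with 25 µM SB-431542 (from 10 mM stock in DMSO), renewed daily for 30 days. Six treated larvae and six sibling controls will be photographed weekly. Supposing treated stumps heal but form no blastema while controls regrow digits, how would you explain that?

Let's list what touches these larvae besides the inhibitor, starting with the solvent. Taking 10 mM down to 25 µM is a 400-fold dilution, so we have 0.25% DMSO for 30 days. DMSO can permeabilize membranes and harm developing tissue, and we might worry that it stops regeneration itself. But overt toxicity in aquatic larvae generally appears around a percent or more, and here it would have to abolish the blastema in animals that survive and heal their wounds. That is very unlikely at 0.25%. Giving the siblings the same DMSO covers it directly.

Next we have the water and the handling. Five millilitres is tight for a 3 cm larva, so ammonia could accumulate and slow growth. However, dilute Holtfreter's is a standard medium, we renew it daily, and the controls share the same containers, amputation and photography. They regrow digits, so those conditions evidently permit regeneration.

Then we ask what else the drug does. SB-431542 inhibits ALK5, the TGF-β type I receptor, but also ALK4 and ALK7, which carry activin and Nodal signals. That limits how precisely we can name the ligand, although it still points us to the Smad2/3 pathway. General sickness would be a persuasive alternative only if the treated larvae also stopped feeding or wasted, and nothing described suggests that.

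So we would explain the result as a real requirement for TGF-β-type receptor signaling in blastema formation. Epidermis can still migrate over the stump, but without that signal the underlying cells probably fail to mobilize and proliferate, or the wound epidermis fails to mature into a cap that supports them. With no blastema, no digits follow. The DMSO is not a credible explanation, and reduced phospho-Smad2 in treated stumps would confirm that the drug reached its intended pathway.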